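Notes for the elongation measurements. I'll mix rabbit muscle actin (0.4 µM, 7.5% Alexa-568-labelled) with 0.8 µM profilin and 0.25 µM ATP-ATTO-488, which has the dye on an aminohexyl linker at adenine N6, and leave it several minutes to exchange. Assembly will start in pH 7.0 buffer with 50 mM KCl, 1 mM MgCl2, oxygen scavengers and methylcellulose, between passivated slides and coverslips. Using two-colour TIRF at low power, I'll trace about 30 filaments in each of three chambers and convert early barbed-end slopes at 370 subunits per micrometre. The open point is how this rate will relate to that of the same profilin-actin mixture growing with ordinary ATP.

The simple expectation is a rate close to that with ordinary ATP. At roughly 10 subunits per µM per second, 0.4 µM actin should give about 3 to 4 subunits per second, or around 0.5 µm per minute.

The bulky dye could undo this if it obstructed subunit addition or profilin binding. However, adenine N6 points towards solvent, and the flexible linker should let the dye sit outside the nucleotide cleft. Profilin binds on the opposite face, at the barbed end of the monomer. The actin also brings about 0.4 µM of its own ATP, so at equal affinity no more than roughly 40% of monomers would carry the analogue, diluting any modest effect. The Alexa label and profilin are common to both conditions and do not bias the comparison.

I therefore expect the measured rate to approximate the ordinary-ATP rate, probably within the scatter between chambers. I'll report the mean and spread of the three chamber averages, in subunits per second.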